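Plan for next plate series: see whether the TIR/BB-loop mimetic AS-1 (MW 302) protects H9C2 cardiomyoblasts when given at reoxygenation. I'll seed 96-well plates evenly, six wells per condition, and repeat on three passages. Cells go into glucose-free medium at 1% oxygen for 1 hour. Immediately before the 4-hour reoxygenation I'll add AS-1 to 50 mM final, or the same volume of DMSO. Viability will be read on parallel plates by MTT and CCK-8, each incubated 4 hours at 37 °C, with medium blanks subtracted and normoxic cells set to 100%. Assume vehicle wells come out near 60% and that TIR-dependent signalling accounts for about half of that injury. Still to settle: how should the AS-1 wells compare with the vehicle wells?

On pathway arithmetic alone, we would recover half of the 40 lost points and reach about 80%. But let's convert the dose: 50 mM at a molecular weight of 302 is 15 mg/ml, or 1.5% by weight.

AS-1 is a fairly lipophilic small molecule designed to enter cells. At that level we should expect it to load membranes, disturb mitochondria and probably precipitate. It also adds up to 50 mOsm. Off-target injury need only cost 20 points to erase the best possible benefit, and it will probably cost much more.

Next comes DMSO. Even a 1 M stock gives 5% final, which stresses these cells. Our vehicle wells account for that, but not for the solvent and drug acting together on freshly starved cells.

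Then we have the dyes. Both report reducing metabolism, so mitochondrial or metabolic suppression would lower both, and their agreement wouldn't establish cell death. Unless we change the medium, their incubation extends drug exposure to eight hours. Precipitate could also add absorbance that plain medium blanks miss, although it wouldn't represent rescue.

We should therefore expect AS-1 wells to read below the 60% vehicle value, possibly near background. Before plating, let's check whether 50 μM was intended. We can then titrate roughly 1 to 200 μM in normoxic and reoxygenated cells, with DMSO matched at about 0.1%, drug-containing cell-free blanks and a microscope check. Only at a nontoxic, effective dose should we expect recovery towards 80%.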